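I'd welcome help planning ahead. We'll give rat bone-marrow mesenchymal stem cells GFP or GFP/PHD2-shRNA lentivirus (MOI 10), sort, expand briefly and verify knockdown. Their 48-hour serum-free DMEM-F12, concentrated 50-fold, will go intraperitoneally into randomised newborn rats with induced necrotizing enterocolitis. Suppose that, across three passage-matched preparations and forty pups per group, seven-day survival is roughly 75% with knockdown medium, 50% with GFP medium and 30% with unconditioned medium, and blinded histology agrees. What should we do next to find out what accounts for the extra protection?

Compare the composition of the knockdown and GFP media, then test the leading differences by removal and add-back.

Profile all three preparations by quantitative proteomics and a cytokine array, and confirm consistent changes by ELISA. PHD2 loss stabilises HIF, so VEGF and other HIF-responsive secreted factors are sensible candidates, but keep the screen broad. In parallel, separate extracellular vesicles from soluble proteins by size exclusion, and see which fraction carries the extra activity in injured intestinal epithelial cells or organoids.

Take the best one or two candidates into pups. Compare depleted knockdown medium with mock-depleted medium and with depleted medium to which the factor has been restored. Also supplement GFP medium to the knockdown concentration, keeping unsupplemented GFP medium as the reference. A factor that accounts for the extra protection should pull survival from about 75% towards 50% when removed, and restore it when replaced. Partial shifts would suggest several contributors and need larger groups, so retain blinded histology as a graded endpoint.

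GFP medium is the right reference because it already includes the ordinary benefit of these cells, from 30% to 50%. Might transduction have cost the cells their mesenchymal identity? They generally retain it at an MOI of 10, and both populations had the same viral dose, sorting and passaging, so gene transfer itself would not explain the gap between them. With that gap supported across preparations and by histology, you can go straight to the secretome.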